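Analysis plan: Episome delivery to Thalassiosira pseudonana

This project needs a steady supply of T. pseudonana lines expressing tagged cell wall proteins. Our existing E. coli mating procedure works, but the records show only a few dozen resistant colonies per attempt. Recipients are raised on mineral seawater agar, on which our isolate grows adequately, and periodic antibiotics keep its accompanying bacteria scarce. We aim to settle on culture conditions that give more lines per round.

The customary approach keeps recipients on mineral medium and adjusts only the mating, which overlooks how earlier growth affects yield. In Phaeodactylum tricornutum, pre-growth on ½×L1 agar with 5% LB roughly doubles both the harvest and the exconjugants per cell, even with a few bacteria present. That evidence is slim and may not extend to Thalassiosira, so we will test it.

1. We will split three independent cultures between our agar and the same agar containing 50 mL LB per litre.
2. After four days, we will count diatoms microscopically and look for bacterial overgrowth. Heavy contamination will mean treating the stock and restarting.
3. Suspensions will be matched in diatom density, so that extra cells cannot be mistaken for better recipients.
4. Each pair will share a donor preparation, mating agar, recovery time and selection, with no-donor controls for both media.
5. We will calculate separate LB-to-plain ratios for cells per plate and colonies per recipient.

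We will adopt LB if the product of these ratios consistently exceeds one and passaged, donor-free lines yield recoverable episomes.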